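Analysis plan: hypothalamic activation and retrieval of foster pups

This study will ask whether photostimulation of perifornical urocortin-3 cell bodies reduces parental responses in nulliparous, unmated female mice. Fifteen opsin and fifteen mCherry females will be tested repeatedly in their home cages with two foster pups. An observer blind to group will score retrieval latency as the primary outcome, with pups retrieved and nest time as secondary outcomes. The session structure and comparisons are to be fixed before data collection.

Retrieval latency under this stimulation depends on how a female first encountered pups, because one prior laser-off test leaves her parental during subsequent activation. A conventional comparison of baseline with stimulation could therefore return a false negative.

Accordingly, only pup-naive females will be enrolled, habituation will involve no pups, and the first encounter will be stimulated. Both groups will follow the same workable sequence of ON, OFF and ON, at 48-hour intervals with matched light delivery.

Latency will be analysed in a time-to-event model with group, session and their interaction, allowing for repeated observations of each mouse. Non-retrievers will be censored when the pups are removed. The interaction will be the primary test, since a main effect of group may be absent. Secondary outcomes will be modelled with the same terms.

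We expect controls to improve across sessions and opsin females to fall behind chiefly in the third. OFF will not be interpreted as a pre-stimulation baseline, nor will acute and cumulative effects be distinguished. We will conclude that activation suppresses retrieval if the interaction is supported and opsin females are slower than controls in the second ON session.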